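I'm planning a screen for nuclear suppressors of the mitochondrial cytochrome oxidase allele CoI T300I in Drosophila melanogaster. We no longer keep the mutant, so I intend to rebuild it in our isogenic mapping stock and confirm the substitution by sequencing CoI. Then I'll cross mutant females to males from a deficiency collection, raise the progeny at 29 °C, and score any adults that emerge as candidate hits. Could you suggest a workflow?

Choose the maternal donor before building anything. T300I blocks emergence at 29 °C when residue 109 of the mitochondrial subunit CoIII is leucine. With proline, the flies emerge normally. Most stocks have proline, so your current plan will probably spend months producing a mutant for which virtually every cross looks like a hit. Sequencing CoI would not reveal the problem.

1. Genotype CoIII 109 in the actual culture you intend to use. Its name and health are no substitute, as the two variants are indistinguishable in lifespan, movement and ATP without T300I.

2. If it carries leucine, use it. Otherwise, test other maternal lines until you have a confirmed leucine donor. This is the step on which the screen depends.

3. Make T300I in that donor's mtDNA, and keep an unmutated branch as a control.

4. Restore your mapping background by repeatedly crossing females of both branches to mapping-stock males. Keep that direction throughout. Males do not pass on mtDNA, so leucine males cannot repair a mutant built with proline.

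5. Sequence both positions in every recovered mutant line, and establish that each contains only one mtDNA type.

6. Maintain and expand the lines at 18–22 °C. The mutants are healthy there, so their appearance at this stage says nothing about their suitability.

7. Raise mutants and controls of the same nuclear background at 29 °C. Controls should emerge and mutants should not. Also shift some cool-reared adults to 29 °C, where the mutants should die within five days. If they live longer, recheck CoIII before pursuing a nuclear explanation. Proline protects across different nuclear backgrounds, so changing chromosomes is no remedy for it.

Order the deficiency collection once a line passes these tests, and use females from that line as the mothers in every screening cross.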